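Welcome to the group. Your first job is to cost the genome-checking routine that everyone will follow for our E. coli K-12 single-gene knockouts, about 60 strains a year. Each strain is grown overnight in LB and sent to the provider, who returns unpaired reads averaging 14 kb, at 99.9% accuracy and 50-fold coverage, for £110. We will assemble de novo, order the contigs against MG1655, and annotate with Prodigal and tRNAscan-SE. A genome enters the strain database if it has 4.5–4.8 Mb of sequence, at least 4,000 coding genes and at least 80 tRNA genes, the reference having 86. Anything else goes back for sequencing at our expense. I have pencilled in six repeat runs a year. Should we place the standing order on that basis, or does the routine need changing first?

The budget depends on whether sound strains will regularly fail the thresholds for technical reasons. The tRNA count looks tightest, with only six genes to spare. Many tRNA genes sit in tandem clusters or within the seven near-identical rRNA operons, which an assembler can collapse. However, those operons are about 5 to 6 kb long, so reads averaging 14 kb will span them with unique sequence on both sides. At 50-fold coverage, a complete or nearly complete chromosome should be routine, with essentially all its tRNA genes.

Sequencing errors could disrupt gene calls, but 99.9% accurate reads at that depth give a consensus with very few errors. Prodigal typically finds about 4,300 coding genes in K-12, comfortably above 4,000. The lack of read pairing is immaterial at this read length, and overnight cultures should give fairly even coverage because replication has largely stopped.

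The size window also holds. MG1655 is about 4.64 Mb, and removing one gene or inserting a cassette changes that by only a few kilobases. For the same reason, the thresholds measure assembly completeness and cannot distinguish a knockout from its parent. That distinction is available at no extra sequencing cost from the alignment already planned.

Nothing here points to systematic failure, so repeats should arise mainly from occasional poor DNA preparations or contamination. Six is an allowance rather than a measured rate, but 10% is reasonable. Sixty runs cost £6,600 and six repeats add £660.

The standing order should be placed as proposed, at £7,260 a year, with the intended deletion confirmed in the MG1655 alignment before each database entry. Confidence in the routine is high, although the exact number of repeats will vary from year to year.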